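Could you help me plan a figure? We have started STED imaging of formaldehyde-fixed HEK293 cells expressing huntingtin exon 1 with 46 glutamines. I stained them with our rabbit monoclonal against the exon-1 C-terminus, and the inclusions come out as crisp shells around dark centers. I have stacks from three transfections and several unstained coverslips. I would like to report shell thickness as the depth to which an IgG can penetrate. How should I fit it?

Stain the spare coverslips before you fit anything. C-terminal antibodies tend to outline inclusions that another clone can fill, so your shell may mark where one epitope is available. Better resolution cannot separate that from limited penetration.

1. Combine your rabbit antibody with a mouse monoclonal against the pure proline repeats. Try several clones, since even those sharing an epitope behave differently.
2. Skip epitope retrieval, which could change the contrast you are testing, and stain untransfected cells alongside.
3. Draw a line through the center of each inclusion and plot both channels.
4. For every inclusion visible in either channel, record each antibody's pattern as ringed, filled or unlabeled.

If the mouse signal fills the rabbit shell, general exclusion of IgG is unlikely. Describe the thickness as the width of the zone labeled by your C-terminal clone, and report that epitope availability differs between rim and interior.

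If every clone gives shells, poor penetration, masking and epitope loss all remain possible, so the width still cannot be called a penetration depth.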